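In healthy young adults doing a Go/Nogo learning task with face cues, measured Pavlovian bias is roughly 40% larger in blocks without feedback than in the feedback blocks they alternate with, even though overall accuracy is slightly higher. Pavlovian bias is the tendency to press (go) for cues offering a win and hold back (nogo) for cues threatening a loss. Pooling the block types hides this difference, which appears although participants are told that correct choices still count.

Without feedback, pressing falls mainly for loss cues. Go-to-avoid accuracy drops, nogo-to-avoid rises, nogo-to-win rises a little, and go-to-win barely changes.

The cause isn't established. Missing feedback may lower perceived control and so favor Pavlovian responses, or it may make people more cautious about pressing. Block order could also contribute, because feedback blocks include the opening trials, before the cues are learned.

Compute accuracy per participant, condition and block. Define bias as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Plot all four conditions, since both better and worse performance can raise this score.

One workable mixed model is accuracy ~ action × valence × block type × centered block number, with participant random effects. Code nogo, avoid and no-feedback as +0.5 and their counterparts as −0.5. A positive action × valence × block type coefficient then means more bias without feedback.

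That model adjusts only for a linear time trend, so run a cheap check. Drop the first feedback block, then compare bias in each no-feedback block still flanked by feedback blocks with their mean. Use both percent and log odds, adding 0.5 to correct and error counts to keep log odds finite.

- If the gap remains on both scales, report the block types separately without assigning a cause.
- If it appears on only one, keep them separate and call the gap scale-dependent.
- If it vanishes with a narrow confidence interval, first try modeling early learning and pooling the later blocks.
- If the interval is too wide to tell, keep them separate.

The increase does not detectably differ between neutral and emotional faces. It isn't established for abstract cues, patients, other ages, feedback reliabilities other than 80%, or a single final no-feedback test. Separating block types costs nothing, so do it there too, without assuming the same size.

The standard single score is fine when every trial gives feedback. Pooling is also fine for asking only whether a group has any bias, since both block types show it. When size matters, estimate bias for each block type, treating feedback blocks as the closer match to feedback-only tasks.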